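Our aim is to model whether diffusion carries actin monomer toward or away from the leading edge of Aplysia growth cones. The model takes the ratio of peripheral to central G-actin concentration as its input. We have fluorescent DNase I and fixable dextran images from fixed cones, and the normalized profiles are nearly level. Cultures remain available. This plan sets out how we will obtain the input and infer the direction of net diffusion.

These profiles arise from probe bound to monomer, pointed ends, and mitochondria together, whereas only soluble actin belongs in the model. Central mitochondria add stain and exclude dextran, so a level profile may hide a peripheral excess. Evidence for that direction is modest, and we will measure it before fitting.

1. Across cultures, we will extract about a dozen living sister cones for 3–5 minutes in osmotically matched, cytoskeleton-stabilizing buffer with 1% Triton X-100, then wash once and fix.
2. We will stain them beside fixed-first cones with 5 µg/mL DNase I and image both alike.
3. Regional f will equal extracted over fixed-first mean DNase I, background-subtracted and without dextran division.
4. The model will run on both the plain periphery-to-center DNase I/dextran ratio, E, and E × (1 − f(periphery))/(1 − f(center)), with both groups bootstrapped.

An input above one implies net diffusion toward the center. The correction is unvalidated, assuming full monomer loss with other sites retained, so disagreement between runs will make our conclusion provisional. Neither run yields absolute flux.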